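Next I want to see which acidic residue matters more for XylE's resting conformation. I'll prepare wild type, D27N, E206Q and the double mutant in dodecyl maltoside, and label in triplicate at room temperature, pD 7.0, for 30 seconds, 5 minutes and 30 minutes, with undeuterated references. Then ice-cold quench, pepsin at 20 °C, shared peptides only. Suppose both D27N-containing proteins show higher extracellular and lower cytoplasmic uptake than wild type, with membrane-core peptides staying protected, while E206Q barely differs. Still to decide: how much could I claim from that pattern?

During labelling, a XylE molecule sits in a mild detergent micelle at room temperature and near-neutral pD, without sugar, opening alternately to either side. Its amides exchange according to how often their hydrogen bonds open. The quench then slows exchange sharply, so unfolding and digestion come after the conformational record has been written. Pepsin at 20 °C costs some label, but shared peptides handled identically should lose similar fractions, which cannot readily create opposite changes on the two faces.

The more serious possibility is that D27N loosens the fold, so that the protein increasingly frays during the 30-minute incubation. That would raise uptake broadly, including in the core. Here the core stays protected and the cytoplasmic face becomes more protected. Destabilisation large enough to explain the extracellular increase would be unlikely to do both, whereas opening one side while closing the other predicts exactly this pattern. Its recurrence in the double mutant supports that reading.

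The pattern would justify claiming that D27N shifts the resting ensemble towards outward-facing states, and that D27 matters more than E206 for this balance, as probed by neutralising substitutions in dodecyl maltoside at pD 7.0. It is consistent with D27 protonation acting as a conformational switch, although asparagine only mimics protonation. It would not give state populations or show that E206 is dispensable for transport, since E206Q would also change little if that residue were already largely protonated.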